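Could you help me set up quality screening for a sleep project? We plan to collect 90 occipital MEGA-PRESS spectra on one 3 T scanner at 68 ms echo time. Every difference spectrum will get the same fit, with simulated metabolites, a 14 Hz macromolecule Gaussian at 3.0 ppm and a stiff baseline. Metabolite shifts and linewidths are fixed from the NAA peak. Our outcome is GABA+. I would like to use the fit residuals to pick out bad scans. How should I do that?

A hasty screen that deleted every scan with a large residual would confuse damaged spectra with good ones containing a signal your model lacks. Residuals are the right tool here, provided you look at what they flag.

They can mislead when used to choose between models. With no macromolecule component and a GABA peak free to broaden, a fit can cover the neighbouring 3.2 ppm feature and look clean while giving poorer estimates. Your linewidths are fixed from NAA, so GABA cannot stretch that way, and the macromolecules already have a component. With one fixed model, an unusually large residual is a useful warning.

1. Preprocess and fit every scan identically, taking GABA+ as the sum of GABA and the macromolecule Gaussian.
2. Make the routine overlay of components, baseline and residual on the mean spectrum from 2.8 to 3.4 ppm, and confirm that the baseline stays out of the peak. A small 3.2 ppm residual shared by most scans is no reason to reject any of them.
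3. For each scan, divide the standard deviation of the residual over a fixed fitting range by the height of a strong reference peak, such as NAA. This removes differences in overall signal scale.
4. Plot these scores with the group labels hidden, and flag those lying well above the rest, using one rule for everyone.
5. Open each flagged spectrum. Look for heavy noise, poor shimming, lipid contamination and subtraction artefacts from movement or frequency drift.
6. Where alignment or phasing is at fault, correct it and refit with the same model. If a sound spectrum leaves a distinct extra peak, investigate it as a signal missing from the basis.

Go ahead with the residual screen, exclude the flagged scans whose damage cannot be repaired, and record the reason for each.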